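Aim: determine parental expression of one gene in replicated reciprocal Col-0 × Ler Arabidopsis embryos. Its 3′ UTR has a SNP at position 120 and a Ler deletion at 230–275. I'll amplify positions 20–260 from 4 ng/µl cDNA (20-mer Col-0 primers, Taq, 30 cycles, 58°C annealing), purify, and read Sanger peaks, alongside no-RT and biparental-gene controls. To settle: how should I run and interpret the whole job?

Let's draw the primers on both alleles. For a product spanning 20–260, our forward primer covers 20–39 and our reverse covers 241–260. Ler lacks 230–275, so the entire reverse site is missing. We would get a clean Col-0 product and essentially nothing from Ler, and lowering the annealing temperature cannot restore an absent site.

Position 120 would then read as Col-0 whenever that allele is expressed. A biparental gene would look maternal with Col-0 as mother and paternal with Ler as mother, mimicking an accession effect. A truly imprinted gene would give Col-0 product in one direction and little or none in the other. Neither the no-RT control nor a different, biparental gene would reveal the cause.

So we move the reverse primer to about 200–219, checking that both primer sites are identical in the two accessions. Both alleles now give 200 bp, with the SNP far enough from either end to read well. We avoid spanning the deletion, which would introduce unequal product lengths and overlapping traces beyond it.

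Our other real risk is maternal seed-coat RNA, which can overwhelm tiny early embryos and mimic maternal expression in both crosses. We wash the isolated embryos thoroughly and check seed-coat and endosperm markers.

To run the job, we first test the new primers on each parent's DNA, F1 genomic DNA and known mixtures, which calibrates the unequal Sanger peak heights. We then amplify DNase-treated, reverse-transcribed embryo RNA with your cycling conditions and controls, purify, and sequence both strands. Calibrated ratios near 1:1 in both crosses mean biparental expression. The mother's allele dominating in both means maternal bias, provided the embryos are clean, and the father's dominating in both means paternal bias. The same accession dominating in both indicates an accession effect, but only with the redesigned primers.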